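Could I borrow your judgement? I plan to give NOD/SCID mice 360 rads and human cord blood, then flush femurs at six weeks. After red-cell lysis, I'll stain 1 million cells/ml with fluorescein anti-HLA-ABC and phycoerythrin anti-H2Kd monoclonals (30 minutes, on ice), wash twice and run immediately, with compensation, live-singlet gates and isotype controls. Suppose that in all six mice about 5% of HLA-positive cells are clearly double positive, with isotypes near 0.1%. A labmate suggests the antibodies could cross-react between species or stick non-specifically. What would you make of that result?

The obvious reading is that a minority of these cells really carry both human and mouse class I on their surface.

Could the antibodies fake that? The two proteins are related, so cross-reaction is a fair thought. But if anti-H2Kd recognised HLA, it should label the human cells generally, and you have 95% of HLA-positive cells staying negative in the same tube. Likewise, anti-HLA binding to mouse class I should shift the mouse population broadly. Neither readily gives a small, distinct subset. Stickiness could pick out a subset, such as Fc receptor-bearing cells, but those should bind matched isotypes too, and 0.1% is about fiftyfold short of your signal. Your gates and compensation deal with dead cells, most doublets and spillover.

So the antibody explanation doesn't fit, and the first reading holds. I'd report that about 5% of HLA-positive marrow cells also display mouse H2Kd, consistently across six mice. Whether they got it by fusion or by picking up host protein is the next experiment.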